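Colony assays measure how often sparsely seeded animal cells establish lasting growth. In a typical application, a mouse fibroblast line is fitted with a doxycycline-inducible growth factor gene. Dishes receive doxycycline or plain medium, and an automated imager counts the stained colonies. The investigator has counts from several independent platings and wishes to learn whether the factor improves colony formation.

Growth factors act in tiny amounts, and Tet promoters are seldom completely silent. Undosed cells may therefore already show the benefit, leaving induction with little to add. Seed the parental line alongside, ideally carrying the transactivator alone, and give both lines the same doxycycline series, including zero. At each concentration, compare colonies per cell seeded between the lines, blocking by plating and correcting for multiple tests. An advantage at zero may be the gene's own effect. Confirm it by measuring basal expression and testing an independent clone.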